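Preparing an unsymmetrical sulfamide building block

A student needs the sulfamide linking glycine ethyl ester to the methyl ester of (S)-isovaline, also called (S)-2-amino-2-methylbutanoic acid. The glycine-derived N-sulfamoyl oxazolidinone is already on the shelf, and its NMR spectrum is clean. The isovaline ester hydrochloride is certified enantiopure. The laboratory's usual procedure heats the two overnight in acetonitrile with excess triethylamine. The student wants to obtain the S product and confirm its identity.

Long heating with base is a concern when an amino ester carries an acidic hydrogen on its stereocentre. Limited observations with aspartate and glutamate derivatives suggest that such centres can scramble during this coupling, giving diastereomers and doubled NMR signals. For those substrates it is sensible to make a sulfamoyl chloride without base and couple it cold.

Here the only stereocentre is the α-carbon of isovaline, which bears no hydrogen. Base cannot invert it by deprotonation. Glycine does have α-hydrogens, but its α-carbon is not a stereocentre, so removing and replacing one changes nothing. The usual procedure is appropriate.

1. Combine the oxazolidinone, the isovaline ester hydrochloride and triethylamine in dry acetonitrile, in the proportions the procedure specifies. The base releases the amine from its salt.
2. Heat under a condenser and follow consumption of the starting material by TLC or LC-MS. This amine is hindered and may react slowly, so let conversion determine the time.
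3. Cool, evaporate the solvent and dissolve the residue in ethyl acetate.
4. Wash with 1 M hydrochloric acid to remove triethylamine and unreacted amino ester, then wash with brine.
5. Dry, concentrate and chromatograph to remove the remaining oxazolidinone and other byproducts.
6. Record proton and carbon spectra and a mass spectrum. Confirm that the methyl and ethyl ester groups are present in a one-to-one ratio.

Expect a single set of carbon signals. The two glycine methylene protons are diastereotopic and may have different shifts, as may those of the isovaline methylene group. This is normal for the pure compound. If additional peaks appear, compare them with the starting materials and released oxazolidinone, and use LC-MS to look for symmetrical sulfamides.

Once the spectra and mass agree with the intended product, it can be assigned the S configuration of the starting isovaline and carried forward.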